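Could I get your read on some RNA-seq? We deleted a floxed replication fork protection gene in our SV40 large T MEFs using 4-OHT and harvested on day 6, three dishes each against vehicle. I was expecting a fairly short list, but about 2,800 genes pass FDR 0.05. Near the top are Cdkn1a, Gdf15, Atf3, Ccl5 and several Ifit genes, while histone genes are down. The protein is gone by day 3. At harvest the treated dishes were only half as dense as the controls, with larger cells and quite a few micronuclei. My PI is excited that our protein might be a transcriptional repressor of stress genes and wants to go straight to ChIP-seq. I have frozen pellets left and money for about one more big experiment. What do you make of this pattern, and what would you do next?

This looks like the response to losing fork protection, and I would hold off on ChIP-seq. Cdkn1a, Gdf15 and Atf3 suggest p53 activation, which can occur in these MEFs because large T does not always block p53 completely under sustained damage. Ccl5 and the Ifits fit cGAS-STING signaling associated with damaged DNA and micronuclei, while falling histone transcripts suggest fewer cells replicating. Three days without the protein could easily produce 2,800 changes. Direct repression remains possible, but these data cannot distinguish it from damage.

Start with the pellets. Blot for gamma-H2AX, phospho-KAP1, phospho-p53 (Ser15, or Ser18 in mouse), p21 and phospho-STAT1. Total p53 is a poor guide because large T stabilizes it. Also compare your gene list with published irradiation or replication stress data from MEFs, where I would expect substantial overlap.

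Next, run a small qPCR time course on days 1, 2, 3, 4 and 6, tracking protein loss, EdU, gamma-H2AX and micronuclei at matched densities. Include CreER cells without the floxed allele given 4-OHT, since Cre itself can damage DNA, and undeleted cells given about 0.3 µM aphidicolin. Induction that follows damage and is mimicked by aphidicolin favors an indirect effect. Then repeat the deletion in Trp53 and Sting1 CRISPR knockout pools. I would expect the first to blunt Cdkn1a and Gdf15, and the second to blunt Ccl5 and the Ifits.

I would spend the big experiment on RNA-seq at the earliest point of protein loss and on day 6, with the Cre and aphidicolin controls in triplicate. If protein loss and damage are too close to separate, a degron would give you resolution in hours.

You can tell your PI that ChIP-seq becomes worthwhile if some genes rise before detectable damage and are not induced in those controls. Until then, peaks would be hard to interpret, since a fork protein may accumulate at active genes simply because forks stall there.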